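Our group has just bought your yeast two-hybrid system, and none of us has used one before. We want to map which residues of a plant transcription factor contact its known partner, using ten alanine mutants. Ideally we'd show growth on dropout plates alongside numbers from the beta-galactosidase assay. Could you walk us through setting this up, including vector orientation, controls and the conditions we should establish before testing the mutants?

Make the transcription factor the activation domain prey and its partner the DNA-binding domain bait, since transcription factors often autoactivate as bait. These steps assume a GAL4 system, so check the markers in your manual.

1. Clone both in frame, cotransform using lithium acetate, and grow on medium lacking leucine and tryptophan for three days at 30°C.
2. Include the kit's positive and negative pairs, plus each fusion with the opposite empty vector.
3. Establish the wild-type interaction first. On plates also lacking histidine, test 0, 1, 2.5, 5, 10 and 25 mM 3-AT, choosing the lowest concentration that suppresses bait-only growth. If the bait autoactivates strongly, remove its activating region.
4. Find a liquid ONPG incubation time that keeps wild type in the linear range. Use CPRG if the signal is weak.
5. Spot 5 µL of tenfold dilutions of each mutant, starting at OD600 0.5, on both media. Photograph after three to five days.
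6. Assay at least three independent mid-log transformants each, reporting Miller units as a percentage of wild type.
7. Confirm mutant expression by western, since unstable proteins mimic lost binding.

Loss of signal shows that a residue matters, but does not prove contact. Retained binding to a second partner helps exclude misfolding.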